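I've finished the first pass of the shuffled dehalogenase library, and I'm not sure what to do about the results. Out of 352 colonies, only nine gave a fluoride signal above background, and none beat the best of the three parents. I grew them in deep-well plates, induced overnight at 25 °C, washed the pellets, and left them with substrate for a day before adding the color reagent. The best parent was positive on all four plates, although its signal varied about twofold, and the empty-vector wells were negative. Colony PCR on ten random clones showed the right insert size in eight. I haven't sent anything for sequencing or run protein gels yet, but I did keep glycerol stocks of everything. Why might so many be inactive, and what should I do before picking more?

Most likely, shuffling introduced frameshifts, point mutations or poorly folding chimeras. Your controls show the screen works, although twofold scatter could hide weak or modestly improved clones. Before picking more, use your stocks:

- Sequence the nine positives and about fifteen negatives. Frequent stops or frameshifts call for rebuilding with a proofreading polymerase and fewer cycles.
- Run soluble and total protein gels on the same clones. If intact chimeras are insoluble, induce at 16 to 18 °C. If they are soluble but inactive, use fewer, structure-guided crossovers. For haloacid dehalogenases, test these on chloroacetate, and if they only dechlorinate, try restoring your best parent's last 40 or so residues, since that tail may contribute to defluorination.
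- Retest the positives in triplicate beside all three parents at 1, 4 and 24 hours, normalized to cell density, because a day-long endpoint may saturate.

If the library remains mostly inactive, backcross the positives with your best parent.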